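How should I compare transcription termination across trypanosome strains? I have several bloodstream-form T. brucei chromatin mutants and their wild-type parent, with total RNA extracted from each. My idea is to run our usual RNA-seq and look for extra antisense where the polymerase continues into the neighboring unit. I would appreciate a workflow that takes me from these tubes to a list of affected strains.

Wild-type antisense is 10–100 times more abundant in rRNA-depleted libraries than in poly(A) libraries, although sense coverage is similar. That background is the likely reason depletion misses the local peaks produced by base J loss. When a fraction f of the antisense increases k-fold, the total changes by 1 + f(k − 1). Thus, a sixfold increase in 1% of the signal reads as 1.05-fold, however deeply you sequence. Poly(A) selection has its own blind spot, since it barely detects the broad rise, up to about twofold, that depletion reveals after H4v loss.

For unfamiliar mutants, you therefore need both.

1. Take at least three replicates per strain and divide each RNA between a stranded oligo(dT) library and a stranded, random-primed, rRNA-depleted library. This choice matters more than anything downstream. Add a J-null control for the former and an H4v knockout for the latter if you can.
2. Count the strands separately along entire chromosomes in 5 kb windows moved by 1 kb, using wider windows if reads are scarce. Assign antisense from each unit's direction. At head-to-tail junctions, readthrough will be sense.
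3. Scale to reads per million mapped reads and divide mutant by wild type within each library type. Scaling to total antisense or unit interiors would erase a uniform rise.
4. Overlay the ratios on unit boundaries, scoring termination-site peaks and whole-unit increases separately.
5. Confirm that sense coverage is steady, and compare your two wild-type antisense tracks to see your own background. The magnitudes above rest on limited evidence.
6. Label each finding with its RNA fraction, and list a strain as showing no defect only after examining both.

Bear in mind that these are steady-state measurements. A poly(A)-only change might involve processing or stability, and distinguishing those from readthrough takes nascent RNA.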